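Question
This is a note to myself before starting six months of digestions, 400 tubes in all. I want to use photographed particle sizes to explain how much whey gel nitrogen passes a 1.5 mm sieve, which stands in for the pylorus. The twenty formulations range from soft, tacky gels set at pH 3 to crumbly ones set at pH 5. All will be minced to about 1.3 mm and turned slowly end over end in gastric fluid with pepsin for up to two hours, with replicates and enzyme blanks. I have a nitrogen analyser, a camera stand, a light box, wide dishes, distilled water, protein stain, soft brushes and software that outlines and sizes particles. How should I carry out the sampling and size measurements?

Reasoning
Your explanation needs the objects outlined by the software to be the objects that met the sieve. Between tube and outline, the natural routine would be to tip the digest into distilled water, stain it and brush the pieces apart until none touch. That gives lovely images, so consider what it could change.

Dissolved protein passes without appearing in a photograph, but you can separate that contribution by measuring nitrogen in a clarified portion of filtrate. Continued digestion should matter little if you photograph promptly. Distilled water is less innocent, because acidic whey gels can swell when their surrounding salt is removed, though you can simply avoid it.

The brushing worries me most. Your pieces start at 1.3 mm, just under the 1.5 mm mesh, so even two or three stuck together may be retained. Slow tumbling gives tacky pieces repeated contact with little force to part them. The pH 3 gels could therefore form clumps while the crumbly pH 5 gels stay loose. Brushed apart, both would look small enough to pass, although their nitrogen passage differed greatly. That error would follow formulation, and neither replicates nor enzyme blanks would remove it. I cannot be sure that clumps will survive pepsin, but the risk is substantial, and dispersing them would erase the evidence.

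So sacrifice a whole tube at each time point, since a pipetted sample would select against large pieces. Pour it gently into a wide dish on the light box, with a scale, and photograph it in its own fluid, unstained and unbrushed. Rock the dish once and take another frame, so that pieces moving together can be told from chance neighbours. Turn off automatic splitting, count each clump as one object, and report the share of projected area in objects wider than 1.5 mm. Then sieve that same sample in a fixed way and measure retained, passed and dissolved nitrogen.

Before committing the 400 tubes, try this on the tackiest and crumbliest gels, alongside duplicates sieved straight from the tube. If nitrogen passage agrees, the dish is preserving what the sieve sees, and you can start.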